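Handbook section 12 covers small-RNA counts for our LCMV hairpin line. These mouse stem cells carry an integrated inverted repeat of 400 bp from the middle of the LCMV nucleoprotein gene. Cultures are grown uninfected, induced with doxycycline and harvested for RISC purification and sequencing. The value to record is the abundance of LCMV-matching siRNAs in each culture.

During LCMV infection, largely Dicer-independent RNAs from viral 5′ ends, marked by a non-templated G, enter the siRNA size range and need a separate tally. These cultures contain neither virus nor segment termini, so ordinary counting applies.

1. Map reads to the host genome and hairpin together, so that each read's source is identified.
2. Count all 21–23-nt hairpin reads, because there are no viral end fragments to subtract.
3. Express the count per million host miRNA reads to adjust for depth.
4. Confirm a peak near 22 nt, as expected from Dicer cleavage.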